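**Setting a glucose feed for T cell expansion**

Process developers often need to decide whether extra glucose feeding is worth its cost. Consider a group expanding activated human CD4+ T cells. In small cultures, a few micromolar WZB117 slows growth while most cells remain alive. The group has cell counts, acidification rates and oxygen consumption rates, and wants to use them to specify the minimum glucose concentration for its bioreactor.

The specification holds only if glucose restriction caused the slowdown. WZB117 can impair these cells' respiration from 1 µM, far below the roughly 100 µM that halts glycolysis, so tolerated doses may exaggerate glucose requirements. Published experience is uneven, making a local check necessary. Compare vehicle with 1 to 100 µM, measuring respiration on glutamine without glucose, then acidification after adding glucose. Trust only doses that strongly suppress glycolysis while sparing respiration and viability, including under expansion conditions. There may well be none, so plan to set the feed by varying glucose directly.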